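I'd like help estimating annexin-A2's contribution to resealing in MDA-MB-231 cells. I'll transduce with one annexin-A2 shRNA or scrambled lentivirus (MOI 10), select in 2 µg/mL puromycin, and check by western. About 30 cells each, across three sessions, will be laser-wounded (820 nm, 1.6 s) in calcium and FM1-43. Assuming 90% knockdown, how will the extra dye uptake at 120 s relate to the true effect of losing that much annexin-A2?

My first question is whether anything besides annexin-A2 loss could add dye. The scrambled control shares the viral load, selection and hairpin expression, but it cannot reproduce this hairpin's own off-target silencing, and the western won't reveal that. To distort the estimate much, though, the hairpin would have to substantially suppress another repair gene or leave the cells unhealthy. Most off-target repression is modest, whereas this is a 90% loss of an abundant protein directly involved in calcium-triggered repair. I would expect the intended effect to dominate.

I also wonder about FM1-43 entering by endocytosis, which annexin-A2 can influence. Over two minutes, that should be small beside entry through a laser wound, and unwounded neighbours would show the background. With matched laser settings and an unsaturated detector, the difference should mainly reflect resealing.

So I expect the extra uptake at 120 s to approximate the true effect of losing that much annexin-A2, with no strong reason to predict substantial inflation or underestimation. I would report it as the increase in baseline-subtracted dye entry after 90% knockdown, since fluorescence doesn't convert directly into a percentage of repair capacity. Rescue with hairpin-resistant annexin-A2 would confirm the attribution.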